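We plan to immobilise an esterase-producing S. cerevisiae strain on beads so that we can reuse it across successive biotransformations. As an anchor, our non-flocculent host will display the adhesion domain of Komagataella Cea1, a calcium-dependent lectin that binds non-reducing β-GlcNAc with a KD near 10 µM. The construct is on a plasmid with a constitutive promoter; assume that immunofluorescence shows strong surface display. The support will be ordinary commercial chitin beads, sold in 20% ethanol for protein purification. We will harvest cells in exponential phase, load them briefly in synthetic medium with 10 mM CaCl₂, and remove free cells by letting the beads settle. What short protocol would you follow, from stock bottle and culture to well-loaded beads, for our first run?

The anchor binds non-reducing GlcNAc, so its ligand on chitin is the chain end. Purification beads are made for domains that bind along the chains, and their advertised capacity says little about ends. A yeast cell can also reach only the outer surface. With a KD near 10 µM, each contact is short-lived, and holding a cell through washing requires many at once. Long chitin chains may offer too few, however strong the display.

That argues for lightly nicking the surface first. An endochitinase creates a new non-reducing end with each cut. It also releases soluble sugars that would compete for the lectin, and prolonged digestion would weaken the beads, so treatment should be brief and followed by thorough washing.

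The other worries look smaller. Storage ethanol washes out readily. Calcium at 10 mM should be ample, and acidic synthetic medium limits its precipitation with phosphate. Glucose lacks the acetamido group and should compete poorly. The host is non-flocculent, so free cells should settle far more slowly than beads, and plasmid loss hardly matters during a short loading from selective culture.

For the first run, I would wash 0.5 mL of settled beads three times with ten volumes of 50 mM sodium acetate at pH 5.5, then rotate them with about 0.1 unit of endochitinase in 2 mL for an hour at 30 °C. I would heat them at 80 °C for ten minutes to stop digestion, then wash three times with water and twice with synthetic medium containing 10 mM CaCl₂. Next I would harvest selectively grown cells at an OD600 near 0.8, wash them, and resuspend them at an OD600 of 3 in 5 mL of that medium. After thirty minutes of gentle rotation with the beads, I would let the beads settle for two minutes, remove the liquid and rinse three times, keeping calcium present. My one check would be microscopy beside an undigested aliquot loaded identically, to see whether coverage improved and the beads stayed intact. I am moderately confident that nicking will substantially improve loading, though the enzyme dose is only a starting estimate.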